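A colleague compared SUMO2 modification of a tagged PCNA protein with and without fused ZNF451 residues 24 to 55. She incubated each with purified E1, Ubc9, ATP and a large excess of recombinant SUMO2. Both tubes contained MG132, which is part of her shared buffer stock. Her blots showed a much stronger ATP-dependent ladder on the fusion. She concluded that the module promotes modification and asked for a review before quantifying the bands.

A SUMO ladder made by this module depends on the supply of free SUMO. In living cells, proteasome inhibition can tie up SUMO2/3 on other proteins, which is probably why MG132 can weaken modification of such fusions. The evidence is limited and labs disagree, so anyone working in cells should omit the drug by default and check its effect against vehicle.

Her reactions, however, contain purified components and excess SUMO2. There is no proteasome to inhibit and no backlog of cellular proteins to soak up SUMO. That cause is absent, and the MG132 gives her no reason to repeat the work.

Her reading is sound, and she should quantify as usual. Using unsaturated exposures, she should subtract background, divide the SUMO2 signal on the target by its total tag signal, and compare fused with unfused protein at the same reaction time across independent reactions. She can then report that the module promotes modification in vitro.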